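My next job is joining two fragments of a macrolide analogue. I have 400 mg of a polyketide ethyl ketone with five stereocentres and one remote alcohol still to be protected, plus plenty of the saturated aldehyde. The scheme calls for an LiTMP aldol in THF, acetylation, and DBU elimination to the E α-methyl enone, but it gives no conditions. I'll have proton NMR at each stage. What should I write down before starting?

The enolization temperature needs settling first. It's tempting to warm the enolate freely and trust DBU to deliver E, since I'll be pooling the aldol diastereomers anyway. But with this class of partners and LiTMP, enolizing above −30 °C gives about 3:1 E/Z at the end, while warming only to −50 °C gives excellent E selectivity. The cause is unknown, and with so few examples that ratio is rough. I can't count on recooling or extra DBU as a rescue, so I want a probe in the solution throughout.

I'll protect the remote alcohol as a silyl ether, because an acetate or carbonate there causes degradation during the aldol. Then I'll proceed in this order.

1. I'll add 2 equivalents of LiTMP dropwise to the ketone in THF at −78 °C, stir for 30 minutes, and warm to −50 °C for 20 minutes.
2. Back at −78 °C, I'll drip in 1.5 equivalents of aldehyde. After 2 hours I'll quench with aqueous bicarbonate, chromatograph and pool the diastereomers.
3. I'll acetylate with 4 equivalents of acetic anhydride and 5 of DMAP in THF at 0 °C for 30 minutes, quench with pH 7 buffer and purify.
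4. I'll stir overnight with 35 equivalents of DBU in THF at room temperature, quench with pH 7 buffer and purify.

I can expect around 60% overall on a small scale.

My ketone is new, so I'll start with two small portions, differing only in that one enolate goes above −30 °C, and compare crude NMR spectra after elimination. Clean E from both means temperature matters little over that range. Similar mixtures would send me to the substrate and elimination conditions, remembering that −50 °C might already be too warm. If the warm portion shows more Z, every remaining batch gets the cold schedule.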